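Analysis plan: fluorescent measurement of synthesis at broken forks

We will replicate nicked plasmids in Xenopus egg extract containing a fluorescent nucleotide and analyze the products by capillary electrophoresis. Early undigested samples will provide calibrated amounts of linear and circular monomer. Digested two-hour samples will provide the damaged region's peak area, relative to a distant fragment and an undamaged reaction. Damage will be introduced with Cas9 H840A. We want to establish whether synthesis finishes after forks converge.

The natural first move is to enlarge the effect by adding Cas9 targets. We will use only one, because tandem targets can suppress completion even as they raise collapse, possibly through retained Cas9. Changing the detector cannot fix that.

We will estimate collapse from linear (L) and circular (C) monomers as f = 2L/(L + C). Across six replicates, we will test whether normalized peak area exceeds 1 − f/2, adjusted for replication efficiency. Because single-target results vary widely, any negative will be checked using enzyme-free tandem nicks kept open by flanking Tet repressor.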